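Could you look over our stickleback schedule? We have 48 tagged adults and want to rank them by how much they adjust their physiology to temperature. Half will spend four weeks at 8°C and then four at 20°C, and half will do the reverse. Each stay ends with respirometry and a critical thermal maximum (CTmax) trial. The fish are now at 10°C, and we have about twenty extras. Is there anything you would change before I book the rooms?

I would start all 48 at 8°C, then give them four weeks at 20°C. Warm acclimation and heat testing can leave CTmax raised, by roughly a degree, and metabolism lowered even after a month in the cold. Earlier cold seems to leave little trace on warm readings. Your warm starters would therefore look less flexible in CTmax and more flexible in metabolism, scrambling the ranking. Averaging the two schedules only halves the mean bias.

Always run respirometry before CTmax. Hold the extras at constant temperature and test them on both dates to detect drift or retesting effects. Score each fish as warm minus cold for CTmax, and log2(warm/cold) for mass-corrected metabolism.

If room bookings force both schedules, allow six to eight weeks after the downward move. Compare the schedules at each temperature, with confidence intervals, and rank fish within their own schedule.

These precautions are reasoned from killifish alone and remain untested. To check the timing in stickleback, give spare fish the warm starters' history, then test different individuals at intervals until cold values level off.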